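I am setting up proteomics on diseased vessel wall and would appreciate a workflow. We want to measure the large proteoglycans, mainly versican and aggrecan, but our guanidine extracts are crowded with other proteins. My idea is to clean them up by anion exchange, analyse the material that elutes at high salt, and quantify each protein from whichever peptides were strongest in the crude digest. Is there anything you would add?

First map those peptides to their domains, because that decides which sample to analyse. High salt collects molecules bearing glycosaminoglycans. In remodelled wall, much of the N-terminal G1 domain can be present as cleaved fragments that lack these chains and elute sooner. Expect G1 peptides to be weaker after your cleanup.

The fraction will remain complex, with proteoglycans enriched only about threefold overall. For equal peptide loads and similar response, a peptide changes by roughly f/p, the fractional recovery of molecules containing it divided by that of total protein. Whenever f is smaller than p, you lose signal.

Run this pilot on several donors.

1. Dialyse each extract into pH 7.5 buffer containing 150 mM NaCl, and hold some back unfractionated.
2. Apply the rest to DEAE and elute with a salt gradient. Collect the flow-through, an early peak near 250–600 mM and a late peak near 650–900 mM. Locate the cuts by absorbance at 280 nm and dimethylmethylene blue assay.
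3. Give every sample the same deglycosylation and trypsin treatment. Switching to GluC is unlikely to improve coverage.
4. Add up intensities within 50-residue windows and draw log2(late peak/extract) against the domains. Use repeated-measures ANOVA with Bonferroni correction for matched donors. Gaps in the chain attachment regions are normal.
5. Quantify total extractable G1 from the held-back extract. For chain-bearing forms, evaluate both G1 and C-terminal G3 in the late peak. Report them individually, since a flat protein total can conceal opposite shifts. G3 alone cannot distinguish intact molecules from C-terminal fragments.
6. Blot the fractions. Successful separation puts versikine, the cleaved versican G1 fragment, mainly in the extract and early peak, with large versican, decorin and biglycan mainly late.

Let your pilot settle the final choice. The evidence is limited, especially for a G3 gain, and healthy controls with little cleavage may still enrich G1. Repeat it if you change tissue or buffer.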